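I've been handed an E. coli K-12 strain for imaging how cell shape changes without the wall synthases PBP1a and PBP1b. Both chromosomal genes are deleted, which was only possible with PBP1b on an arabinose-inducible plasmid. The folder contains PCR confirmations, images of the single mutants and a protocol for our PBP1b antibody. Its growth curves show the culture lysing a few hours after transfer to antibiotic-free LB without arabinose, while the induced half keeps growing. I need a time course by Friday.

A quick image at one late time point would mostly show debris and miss the order in which things go wrong. I need to sample while PBP1b is running down.

Is withdrawing arabinose the right way to get there? When the only sign of lethality is a difficult construction, a viable double mutant may simply have been missed. In that situation I would try curing the plasmid, sequence before and after, and study the true null. Here, though, the finished strain lyses when expression is shut off, in rich medium with no antibiotic to blame. That is direct evidence of dependence, and it fits the established requirement for at least one of these synthases. There is no healthy null to recover in this medium, so I'll deplete as planned.

I'll wash exponentially growing cells, split them into medium with and without arabinose, and take images, optical densities and immunoblot samples every twenty minutes until lysis. Wild type and the singles will run alongside. My legends will say "PBP1b-depleted" and give the residual protein at each time.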